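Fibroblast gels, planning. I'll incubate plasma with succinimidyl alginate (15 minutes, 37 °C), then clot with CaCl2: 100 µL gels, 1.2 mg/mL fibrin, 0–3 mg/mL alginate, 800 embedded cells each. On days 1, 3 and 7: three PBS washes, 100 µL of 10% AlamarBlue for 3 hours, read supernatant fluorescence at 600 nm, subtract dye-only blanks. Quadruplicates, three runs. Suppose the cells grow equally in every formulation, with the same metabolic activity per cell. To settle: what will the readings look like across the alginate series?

If these readings misled you despite clean blanks, the likeliest cause would be the gel altering or holding back the dye, since dye-only blanks never meet a gel. That would need to vary appreciably with alginate content. However, the succinimidyl esters should be consumed by plasma amines or hydrolysed by day 1, and you wash three times. Alginate is not an effective reductant here, and resazurin and resorufin are largely anionic, so it should bind them poorly. At no more than 0.3% polymer, it should barely hinder such small molecules, and I would roughly estimate any partitioning effect at a few percent.

The blanks would also miss differences in gel volume. Liquid in the gel dilutes the dye and retains some product, but equal volumes do so equally. Strong differential contraction or dissolution could break that symmetry, although 800 cells per gel is a sparse starting load and a large change would be visible.

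You should see approximately equal blank-subtracted fluorescence from 0 to 3 mg/mL alginate on each day, with all formulations rising together from day 1 to day 7 as the cells multiply. Day 1 will be closest to background, but I would expect no meaningful alginate trend.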